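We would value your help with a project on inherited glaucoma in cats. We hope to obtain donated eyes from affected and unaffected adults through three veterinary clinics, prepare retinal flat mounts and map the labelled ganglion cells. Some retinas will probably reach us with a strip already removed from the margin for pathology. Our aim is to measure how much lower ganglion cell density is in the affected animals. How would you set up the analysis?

Ganglion cells are spread very unevenly over a cat's retina, crowded in the area centralis and visual streak and scarce toward the margin. A mount's average therefore reflects which parts it contains. Taking a marginal strip for pathology removes proportionally more area than cells, so the remainder reads denser even after you divide by its own area.

The size of this effect is known in rat flat mounts, where omitting the outer 30% adds close to a fifth to the mean. Don't apply that figure to cats. Comparing a common region is the place to begin, although it has not been shown to improve accuracy or reveal otherwise missed loss in feline glaucoma.

1. Ask all three clinics to mark the superior pole, record the side and note any tissue removed.
2. Have a masked observer trace each mount and record where the ora serrata is intact. Plot area by diagnosis.
3. Check for differences in original size, since glaucoma can enlarge an eye. If mounts with complete rims differ in area, equal distances from the disc won't mark equivalent anatomy. In that case, use total counts for complete retinas, or regions scaled to the disc-to-ora distance.
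4. For similarly sized retinas with unequal coverage, place the optic discs at one origin, rotate superior to the top and mirror left eyes to match right eyes.
5. Close the relief cuts. One workable way is to collect pixels in 1 µm rings around the disc, sequence each ring by angle from superior and omit those without tissue.
6. Retain the positions represented in every mount and average each retina's density over them, using one value per cat in the comparison.

Show the retained region in a diagram and confine your conclusion to it. Report the glaucoma difference for that region, with the whole-mount difference in the same table.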